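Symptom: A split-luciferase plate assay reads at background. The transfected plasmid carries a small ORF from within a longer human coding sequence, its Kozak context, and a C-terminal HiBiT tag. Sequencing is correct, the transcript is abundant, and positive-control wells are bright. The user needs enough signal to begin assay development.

The usual first move is to transfect more DNA, but ribosomes may be scanning past the start on those transcripts. Restore the native sequence back to the transcript's 5′ end, since its benefit can outweigh its upstream AUGs. Also build a version with those AUGs mutated, which may yield most. Keeping 3′ sequences identical, compare luminescence and mRNA from all three plasmids in cells. Avoid substituting mRNA transfection, which can shrink the benefit, or extracts, which can reverse it. Support for this remedy is narrow, so verify any recovered signal with a start-codon mutant.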